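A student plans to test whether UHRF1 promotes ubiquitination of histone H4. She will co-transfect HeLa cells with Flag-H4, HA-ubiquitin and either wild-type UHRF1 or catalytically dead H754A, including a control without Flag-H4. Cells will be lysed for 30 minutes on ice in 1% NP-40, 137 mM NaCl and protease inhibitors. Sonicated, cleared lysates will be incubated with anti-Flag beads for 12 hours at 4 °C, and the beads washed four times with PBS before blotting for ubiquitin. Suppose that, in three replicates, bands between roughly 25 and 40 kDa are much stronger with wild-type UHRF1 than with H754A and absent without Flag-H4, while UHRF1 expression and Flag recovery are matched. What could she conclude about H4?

A ubiquitin blot of this eluate reports every ubiquitinated protein on the beads, so the interpretation depends on what accompanies Flag-H4. Neither 1% NP-40 with 137 mM NaCl nor PBS separates histones. H4 binds H3 tightly, and sonication releases chromatin fragments that also carry H2A and H2B.

That matters particularly here because H3 is an established UHRF1 substrate. At about 15 kDa, H3 carrying one, two or three ubiquitins would run at roughly 25, 33 and 42 kDa, overlapping the expected Flag-H4 conjugates. Since H3 should be recovered in amounts comparable to the bait, it could readily supply the whole signal. The controls cannot distinguish this possibility. Ubiquitinated H3 would also depend on active UHRF1, disappear without Flag-H4 and reproduce with matched bait recovery.

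The absence of a deubiquitinase inhibitor during the long incubation is a smaller concern. It could weaken the bands, but is unlikely to create a strong, consistent difference between wild type and H754A.

She can conclude that UHRF1 ligase activity increases ubiquitination of something recovered with Flag-H4. She cannot conclude that H4 itself is modified, and associated H3 is the likelier source. To decide, she should boil the cells in about 1% SDS with N-ethylmaleimide, shear the DNA and dilute to about 0.1% SDS before Flag capture, confirming by blot that H3 is gone. UHRF1-dependent bands that survive this treatment and react with both anti-HA and anti-Flag at the shifted sizes would support H4 ubiquitination. Their loss despite good bait recovery would point to a partner.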